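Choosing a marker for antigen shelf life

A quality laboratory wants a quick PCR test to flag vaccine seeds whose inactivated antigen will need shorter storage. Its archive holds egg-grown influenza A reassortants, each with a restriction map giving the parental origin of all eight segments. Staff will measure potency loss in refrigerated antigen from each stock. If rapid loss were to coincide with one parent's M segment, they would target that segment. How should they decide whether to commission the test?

The marker will be useful only if the trait really follows M, and restriction maps cannot settle that. Almost every reassortant of this kind differs from its parents at some amino acids, and an occasional stock contains both versions of a segment despite a single digest assignment. A test for M could miss the true cause of poor storage entirely.

Begin by sequencing all eight segments from the passages that supplied the antigen, together with the actual parental stocks. List the amino acid changes, and read the raw Sanger traces at positions that distinguish the parents. Two alleles at several sites in one segment indicate a mixed sample. Repeat with a fresh RNA extract and a no-template control. If the mixture persists, try plaque purification first, then genotype several subclones and test their antigen.

Subclones inherit their founder's mutations, so include independently derived reassortants. Sequence these too, because separate crosses often share changes. Commission the test if potency loss follows M across the verified clones. If it follows a mutation or disappears, drop M as the marker.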